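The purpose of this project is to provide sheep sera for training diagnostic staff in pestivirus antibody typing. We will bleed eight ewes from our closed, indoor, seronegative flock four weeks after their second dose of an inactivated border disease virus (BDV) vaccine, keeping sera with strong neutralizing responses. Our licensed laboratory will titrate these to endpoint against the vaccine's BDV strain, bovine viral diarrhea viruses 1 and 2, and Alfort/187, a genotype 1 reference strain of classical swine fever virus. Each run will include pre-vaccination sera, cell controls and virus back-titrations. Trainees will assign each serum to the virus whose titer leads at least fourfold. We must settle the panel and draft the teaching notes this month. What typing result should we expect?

Pestiviruses share antigens, so strong BDV sera will probably neutralize the bovine viruses and Alfort/187 to some degree. The question is whether that could erase a fourfold lead. Neutralization depends mainly on E2, which varies considerably between pestivirus species, and these sera will be tested against the very strain that raised them. Endpoint titration should therefore separate the homologous response from the weaker cross-reactions.

Some sheep pestiviruses historically called border disease viruses are antigenically close to classical swine fever virus. Their antisera can favour a swine fever strain over a poorly matched BDV reference. Here, though, the BDV test strain is the vaccine strain itself. Even unusual closeness to Alfort/187 would tend to narrow the gap rather than reverse it, and nothing given suggests such a strain.

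Previous infection with bovine viral diarrhea virus could skew the response, since sheep are susceptible and vaccination might recall those antibodies. A closed, indoor, seronegative flock makes that remote, and the pre-vaccination sera check it directly. Inactivated vaccines can also give titers too low for a fourfold difference to be measurable, but bleeding four weeks after the booster and retaining strong responders deals with that. It might reduce the number of usable sera without changing their type.

Unequal virus inputs could distort the ranking, because a smaller dose is easier to neutralize. The back-titrations would reveal this, while cell controls and pre-vaccination sera cover unhealthy cultures and nonspecific inhibition. Ordinary variation of about one twofold dilution could blur a borderline lead, but is very unlikely to turn a clear homologous advantage into a fourfold lead for another virus.

I expect the retained sera to type as BDV, with titers against the vaccine strain at least fourfold above the lower, variable titers against both bovine viruses and Alfort/187. I am very confident of the direction and fairly confident of that margin for each serum. Go ahead with the panel and draft the teaching notes on that basis.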